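Stray microtubules jut from the first meiotic spindle of fission yeast when the motor Pkl1 carries three copies of GFP. Growth and spore counts nevertheless look normal. A tag can thus impair one of a protein's jobs while passing every check that doesn't demand that job.

**Exercise**

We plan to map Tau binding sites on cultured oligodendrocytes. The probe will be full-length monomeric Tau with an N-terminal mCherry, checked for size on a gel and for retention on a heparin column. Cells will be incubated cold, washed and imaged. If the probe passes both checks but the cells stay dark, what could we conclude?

**Solution**

A modified protein is again being trusted on indirect tests, although its extra bulk could block a contact they never examine. The gel and column are the counterparts of growth and spore counts, and cell binding is the demanding task. Dark cells could therefore be misread as lacking receptors.

N-terminal APEX2, a tag of similar size, stops Tau from binding detectably to neuroblastoma cells even with its heparin-binding repeats intact, apparently by concealing an N-terminal binding region. Suspect this with mCherry too. Make a C-terminal fusion, and compare both with free mCherry at matched doses around 200 nM for 30 minutes at 4 °C. Binding by only one points to tag interference. If neither binds, try untagged Tau.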